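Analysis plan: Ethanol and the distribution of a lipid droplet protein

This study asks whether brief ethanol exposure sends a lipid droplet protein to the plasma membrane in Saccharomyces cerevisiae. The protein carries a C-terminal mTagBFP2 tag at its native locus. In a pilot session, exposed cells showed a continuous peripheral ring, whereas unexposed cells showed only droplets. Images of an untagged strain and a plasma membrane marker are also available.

The primary outcome will be ring formation by an otherwise identical GFP fusion. This is necessary because mTagBFP2 can produce intermittent, artifactual plasma membrane signal, which neither untagged cells nor marker overlap would expose.

We will image both fusions in parallel, exposed and unexposed, on at least three separate days, and tabulate the proportion of ringed cells per day. We will conclude relocalization only if rings repeatedly track ethanol with both tags. Rings seen solely with mTagBFP2 will be classed as a probable tag artifact. The pilot alone will support no trafficking claim.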